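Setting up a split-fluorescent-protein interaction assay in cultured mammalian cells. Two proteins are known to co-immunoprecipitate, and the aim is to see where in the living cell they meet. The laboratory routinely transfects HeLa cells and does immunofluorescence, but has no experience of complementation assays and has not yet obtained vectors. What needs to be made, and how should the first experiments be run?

Use split Venus, such as VN155(I152L) with VC155, which has low background and works at 37°C. Addgene is a good source of vectors. Fuse each fragment to either end of each protein through a flexible linker, giving eight pairings. Also make a binding-defective mutant, the best negative control, and obtain Fos and Jun as positives.

Transfect HeLa cells in 35 mm glass-bottom dishes with 100 to 250 ng of each plasmid, plus a little mCherry to mark transfected cells. Image live at 16 to 24 hours, favoring dim cells, and compare Venus to mCherry ratios against the mutant. Check each fusion's expression and location by immunofluorescence.

Either fragment can mask a targeting signal, so even a bright pairing might miss a compartment. Compare all pairings that fluoresce, including fragment swaps, against the same organelle markers, especially if one partner is a small membrane protein.

Complementation is essentially irreversible, so complexes may move after forming. If timing or dissociation matters, use reversible splitFAST or FRET.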